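My reading keeps returning to one idea: leave out an accompanying signal, and a real response can vanish.

Mouse pups offered their anaesthetised mother on spotless bedding often freeze, probably because nothing smells familiar. With some home bedding mixed through the floor, they approach her. The clean cage understates their attachment.

Similarly, stem cell clusters build blood vessels with or without added growth factors, probably by making their own. Yet one compound abolishes vessels only in supplemented medium. In both examples, the background decides what I can detect.

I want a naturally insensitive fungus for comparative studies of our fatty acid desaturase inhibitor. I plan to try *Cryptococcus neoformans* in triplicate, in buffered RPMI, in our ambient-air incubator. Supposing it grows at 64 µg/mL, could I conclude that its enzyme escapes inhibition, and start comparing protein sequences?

I would be inferring a fixed property from one simplified setting, where a dependence might stay hidden. My counterpart to nest odour or growth factors is the 5% CO2 found in tissue. Without it, I could overestimate resistance and hunt for an enzyme difference that doesn't exist.

An inhibitor of this pathway can seem inert against *Cryptococcus* in air and still inhibit it in CO2, probably because its membranes change. Mine needs checking. I'll split one inoculum between plates in air and 5% CO2, both at 35°C for 72 hours, each with untreated wells. Only if those grow well and the compound fails in both will I call the species insensitive.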